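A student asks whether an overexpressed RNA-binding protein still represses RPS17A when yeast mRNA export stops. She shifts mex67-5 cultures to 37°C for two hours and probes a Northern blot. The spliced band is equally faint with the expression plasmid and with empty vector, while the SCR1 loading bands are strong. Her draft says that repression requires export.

Does her conclusion follow?

No. The nuclear exosome may have destroyed the retained transcript in both cultures, hiding any repression.

How should she repeat the experiment?

She should use mex67-5 rrp6Δ to stabilise it, harvesting after old mRNA has largely decayed but while empty-vector cells retain plenty of spliced RNA. Repression is 1 − S(plasmid)/S(vector), where S is spliced signal divided by SCR1.

What must she verify?

Experience elsewhere is mixed, so she must see whether deleting RRP6 actually strengthens her control band. If it stays barely detectable, equal bands remain uninformative.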